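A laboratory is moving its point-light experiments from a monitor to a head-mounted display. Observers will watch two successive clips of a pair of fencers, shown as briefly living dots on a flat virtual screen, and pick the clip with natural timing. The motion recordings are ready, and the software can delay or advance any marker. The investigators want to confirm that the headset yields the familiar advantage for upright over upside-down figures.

The result depends chiefly on how the mistimed clip is built. Its joints must be desynchronized within each limb. Sliding whole limbs against each other seems a purer test of body perception, but it gives about equal thresholds in both orientations, probably because a figure with intact limbs still looks human. The headset could then be blamed unfairly.

In both clips, omit the head and keep three randomly chosen limbs per fencer, each with three joints. For the mistimed clip, select an independent segment of duration S, about 1.5 seconds. Draw three offsets uniformly between −kS/2 and +kS/2, where k is the scrambling strength. Distribute these same offsets over the joints of every limb, reshuffling each time, and display each joint at time t plus its offset.

Run a staircase on k for each orientation, inverting both clips together. The 75 percent correct threshold should roughly double with inversion. Evidence beyond fighting pairs drawn with short-lived dots is thin, so pilot the new display with whole-limb shifts alongside, expecting those to give a ratio near one.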